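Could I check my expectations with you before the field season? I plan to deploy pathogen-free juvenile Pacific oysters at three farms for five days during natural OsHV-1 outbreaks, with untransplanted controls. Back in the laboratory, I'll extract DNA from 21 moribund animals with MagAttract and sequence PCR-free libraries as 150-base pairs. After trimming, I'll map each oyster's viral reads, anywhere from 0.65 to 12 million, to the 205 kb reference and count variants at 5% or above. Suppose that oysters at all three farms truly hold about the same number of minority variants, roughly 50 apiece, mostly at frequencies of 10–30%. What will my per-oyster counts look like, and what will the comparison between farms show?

You should get roughly 50 variants per oyster, with some scatter between animals, and no meaningful difference between the three farms.

The thing I'd stop to check is the eighteenfold spread in viral reads. If the shallow samples missed variants, a farm with lower viral loads could look less diverse. But how shallow is your worst sample? Taking 0.65 million reads of 150 bases over 205 kb gives roughly 475-fold coverage, against about 8,800-fold for the best. Let's call the low end 400 to allow for trimming and overlapping mates. The libraries are PCR-free, so those reads largely represent independent molecules.

At 400-fold, your 5% threshold requires 20 supporting reads. A variant at 10% should have about 40, with a sampling standard deviation of about six, so it sits more than three standard deviations above the cutoff and will almost never be missed. At 30%, you would expect about 120 reads. Coverage would have to fall to several tens of reads before you lost an appreciable share of these variants.

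Could the deep samples gain extra calls instead? They will reveal rarer alleles, but the fixed 5% threshold excludes those, and ordinary sequencing errors after trimming are well below 1%. A variant lying very close to 5% can fall on either side of the line, but most of yours are comfortably above it, so that should move a count by only a few.

Even your least-covered oyster therefore has enough reads to recover essentially all of its 10–30% variants. A plot of variant count against depth should be about flat, and you can compare the counts directly, with each farm averaging near 50.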